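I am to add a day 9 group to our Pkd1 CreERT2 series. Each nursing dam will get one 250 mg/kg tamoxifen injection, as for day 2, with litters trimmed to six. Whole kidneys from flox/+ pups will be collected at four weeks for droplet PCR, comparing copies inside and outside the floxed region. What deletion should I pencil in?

My instinct is to take the day 2 figure and divide by about three for growth. But that treats an older animal as a larger copy of a younger one. Development can also alter how a drug arrives, how well an enzyme works and how exposed its target is, and body weight captures none of those reliably.

For Pkd1 in kidney, measured deletion falls much faster than growth predicts, for unknown reasons: from roughly 30% at day 2 to 8% at days 3 to 5, and 1-2% at days 8 to 10. My estimate of 10% could be tenfold too high. Worse, 1% deletion moves my ratio by only 0.005, against noise of 0.02-0.03, so I couldn't tell it from a failed injection.

I'll pencil in 1% or less, and pilot both days at Pkd1 itself. An assay for the recombined junction should suit such rare events better. At 1%, 100 ng of DNA holds about 170 deleted copies, and I'll merge wells until I have at least 100 positives. Since excised DNA can linger as circles that the inside amplicon counts as intact, I'll calibrate the junction assay and run it on the day 2 kidneys too.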